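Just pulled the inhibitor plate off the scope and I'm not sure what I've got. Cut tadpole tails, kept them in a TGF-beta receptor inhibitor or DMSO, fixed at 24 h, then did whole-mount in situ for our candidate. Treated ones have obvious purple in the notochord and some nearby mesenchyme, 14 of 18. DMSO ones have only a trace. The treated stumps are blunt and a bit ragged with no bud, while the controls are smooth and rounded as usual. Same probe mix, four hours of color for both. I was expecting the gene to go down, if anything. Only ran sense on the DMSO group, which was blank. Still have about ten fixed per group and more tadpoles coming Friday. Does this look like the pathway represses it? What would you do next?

Not yet. My first suspicion is that the probe got into the treated tails more easily. TGF-beta inhibition blocks wound epidermis formation, and your ragged stumps may still be open, while the controls have sealed over a notochord whose sheath is hard to penetrate. Four hours of color can miss real expression there. Open tissue can also trap reagents, which sense on DMSO tails doesn't test. Real repression, or an indirect response to failed healing, remains possible.

Use the fixed animals to separate these. In each group, recut about four just proximal to the stump end to open the notochord, keeping both pieces, and leave three intact for antisense and three for sense. Develop them all for the same time. If recut DMSO tails now stain like recut treated ones, it was access. If treated sense tails go purple, it's background. If the difference survives recutting and sense is blank, it's probably real.

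On Friday, collect equal lengths of stump for qPCR at 24 h, with at least three pools of about ten per condition, since that doesn't depend on penetration. Include uncut animals with and without drug, and a group given inhibitor only after the wound has closed, from about 8 h. Fix extras for in situs on sections, and check that phospho-Smad2 falls.

For further whole mounts, set conditions on healed DMSO tails. Try 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, adjusting if tissue frays or sense darkens. Access may still differ between groups, so I'd believe repression only if the increase holds by qPCR or on sections, including in stumps that have healed.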